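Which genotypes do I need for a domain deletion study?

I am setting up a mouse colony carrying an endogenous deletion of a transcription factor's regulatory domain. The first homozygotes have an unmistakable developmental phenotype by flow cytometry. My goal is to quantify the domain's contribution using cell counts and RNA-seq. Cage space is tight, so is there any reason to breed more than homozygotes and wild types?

Yes, start breeding deletion-over-null animals now. Such deletions can push protein up two- to threefold, softening even an unmistakable phenotype. Evidence is limited to one factor, so test your allele before sequencing. Run intracellular flow on stage-matched cells against an undeleted region, then compute (mutant − null)/(wild type − null) from geometric means. Phenotype both mutants, and make whichever scores nearest one your primary comparison with wild type. Keep null heterozygotes to control for a single copy undershooting. If protein is unchanged, homozygotes will do.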